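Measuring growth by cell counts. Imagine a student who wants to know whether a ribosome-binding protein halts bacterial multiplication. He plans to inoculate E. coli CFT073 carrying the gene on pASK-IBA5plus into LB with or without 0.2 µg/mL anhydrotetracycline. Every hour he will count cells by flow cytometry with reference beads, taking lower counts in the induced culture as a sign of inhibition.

A different instrument cannot remove an artifact that arises in the flask. Under these culture conditions, inducer present from inoculation slows CFT073 bearing the empty vector, though it has no significant effect on plasmid-free cells. Low counts therefore need not implicate the protein. Induction at OD600 0.5 leaves empty-vector density curves detectably unchanged in no way, yet still reveals arrest. The student should grow construct, empty-vector and plasmid-free cultures in independent triplicates to that density, then induce half of each. After confirming that empty-vector counts rise alike with and without inducer, he should use the induced empty vector as his baseline.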